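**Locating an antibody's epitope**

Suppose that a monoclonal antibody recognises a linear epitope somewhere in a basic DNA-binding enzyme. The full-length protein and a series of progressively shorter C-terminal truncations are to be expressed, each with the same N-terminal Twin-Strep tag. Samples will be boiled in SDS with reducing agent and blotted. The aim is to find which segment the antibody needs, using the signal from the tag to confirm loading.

A common tag is a suitable reference for this experiment. It becomes suspect when the measurement depends on what folded proteins do. For example, in a basic enzyme that removes AMP from its substrate, an N-terminal tag lowers the DNA affinity of a truncation but not that of the complete protein. This overstates the missing domain's importance on short DNA, as the untagged truncation is weaker only on longer duplexes. Binding comparisons of that kind should use untagged proteins and a range of DNA lengths, and cellular comparisons should place the tag at each end in turn.

Here the samples are denatured, and neither DNA binding nor activity is measured. The tag need only show that each polypeptide reached the membrane in sufficient quantity. The standard procedure applies.

1. Load similar amounts of each construct on a gel that resolves the whole series. Include full-length protein as a positive control and an empty-vector sample as a negative control.
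2. Transfer under conditions that retain the smallest fragment, and block the membrane.
3. Probe with the test antibody and an anti-tag reagent, using separate fluorescence channels or duplicate blots.
4. Image below saturation. Confirm that every construct gives a tag band at its expected size, and repeat any lane in which that band is faint or absent.
5. Score each construct for antibody recognition at the position of its tag band. A strong tag band without antibody signal counts as a negative.
6. Identify the shortest construct that is recognised and the longest that is not. The segment between their endpoints contains residues needed for the epitope.

An epitope can straddle an endpoint, so peptides for finer mapping should extend slightly into the preceding segment. Keep the shared tag as the loading control, and order overlapping peptides across the interval that the blot identifies.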